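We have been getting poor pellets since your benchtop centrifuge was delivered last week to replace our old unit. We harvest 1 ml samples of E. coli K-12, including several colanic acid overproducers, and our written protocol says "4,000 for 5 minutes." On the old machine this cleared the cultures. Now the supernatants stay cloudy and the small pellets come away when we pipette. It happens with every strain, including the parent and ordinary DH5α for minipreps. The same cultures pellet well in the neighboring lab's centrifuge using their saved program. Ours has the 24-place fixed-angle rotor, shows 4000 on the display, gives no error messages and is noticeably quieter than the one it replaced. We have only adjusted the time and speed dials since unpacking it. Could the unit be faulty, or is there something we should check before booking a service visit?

The most likely explanation is that the centrifuge is set to 4,000 rpm, while your protocol means 4,000 × g. In a typical 24-place microtube rotor, 4,000 rpm gives only about 1,500 × g. That would account for both the loose pellets in every strain and the quieter running.

Please check the following before booking a visit:

- Look for "rpm", "rcf" or "× g" beside the number. Use the rpm/rcf key or settings menu to select rcf, then enter 4,000 again, since switching units usually just converts the existing speed. This should correspond to roughly 6,500 rpm.
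- Check the force and time in your neighbors' saved program. If your old machine had a larger rotor, even 4,000 rpm would have produced more force, so match their × g value.
- Split a DH5α culture and spin 1 ml in each machine at the same × g for 5 minutes. Matching pellets mean that your unit is working properly.

Colanic acid overproducers may still pack loosely, in which case use 10,000 to 12,000 × g for 5 to 10 minutes. Once you have settled on a setting, write the units into the protocol.

If DH5α still stays cloudy at matched force, send us the model, serial number and comparison results so that we can arrange a speed check.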